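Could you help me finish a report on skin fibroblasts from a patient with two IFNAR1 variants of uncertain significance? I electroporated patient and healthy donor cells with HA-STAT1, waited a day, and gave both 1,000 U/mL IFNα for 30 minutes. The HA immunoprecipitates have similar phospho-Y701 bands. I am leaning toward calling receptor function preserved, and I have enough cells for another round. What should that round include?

Hold that call until you have tested the patient's own STAT1. When the protein is overproduced, Y701 can be phosphorylated even in cells lacking IFNAR1. Your bands establish that a kinase reached the construct, which could happen despite a severe receptor defect. HA purification would simply collect that background.

First, and most importantly, stimulate patient and donor fibroblasts that have never been electroporated, and blot endogenous phospho-Y701 and total STAT1.

Second, give every culture a matching dish without IFNα, and include a verified human IFNAR1-knockout fibroblast line. For any repeat with HA-STAT1, carry all three lines through no-plasmid, empty-vector and construct conditions. The knockout shows what complete receptor failure looks like in your hands, and its lanes may not be empty.

Third, if the tag is essential, reduce the DNA until expression approaches the native amount, or use a weak stable or inducible construct. Look for a faint knockout signal alongside a clear donor response. Lower expression has not been validated as a cure.

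Fourth, save input lysate and assess tagged and native STAT1 separately. HA adds little mass, so you may need a larger tag to resolve them. Native protein in electroporated dishes can itself be phosphorylated and cannot serve as a clean reference.

Fifth, calculate induction as (phospho/total with IFNα) divided by (phospho/total without it). The donor should be well above one and the knockout around one before you interpret the patient.

Sixth, examine the unstimulated lanes. Receptor-dependent signal caused by empty vector points to secreted interferon. Signal that grows with HA-STAT1 dose and remains in the knockout points to overexpression.

Support for this artifact is narrow and comes from mouse cells. Transfected STAT1 can report signaling defects faithfully in human Huh-7 replicon cells, and the discrepancy is unexplained. Your controls will show which behavior applies here.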